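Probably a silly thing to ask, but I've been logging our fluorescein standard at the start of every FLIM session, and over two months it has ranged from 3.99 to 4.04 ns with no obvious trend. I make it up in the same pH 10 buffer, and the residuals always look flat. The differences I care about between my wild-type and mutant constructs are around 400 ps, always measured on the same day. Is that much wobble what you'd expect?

Yes, that's normal, and it indicates a stable system. Fluorescein at pH 10 should read about 4.0 ns, and your whole range is 50 ps, or roughly 0.6% either side of the middle. Small differences in temperature, photon counts and the instrument response can easily account for that, and flat residuals with no trend are just what you want.

Your 400 ps effect is eight times that entire spread. Because you measure wild type and mutant on the same day, most of any session offset cancels anyway. Variation between cells and transfections will matter more, so calculate the difference within each day and treat independent days as your replicates. There's no need to correct the data to the standard.

Carry on as you are, and keep the log, since its mean and standard deviation make a useful line in your methods. I'd only investigate a steady drift, structured residuals or a reading more than about 100 ps from your usual value, starting with fresh fluorescein and a new instrument response measurement.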